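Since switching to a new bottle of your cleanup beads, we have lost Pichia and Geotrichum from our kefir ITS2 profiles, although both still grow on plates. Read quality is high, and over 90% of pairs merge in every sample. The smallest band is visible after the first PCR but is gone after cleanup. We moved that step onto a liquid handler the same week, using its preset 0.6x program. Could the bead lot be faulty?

A faulty lot is possible, but the 0.6x program is much more likely. Lower bead ratios retain only longer DNA, and at 0.6x recovery falls sharply below roughly 400 to 500 bp. Pichia and Geotrichum have unusually short ITS2 regions, so their amplicons would be discarded with the supernatant. That fits the missing small band, and the surviving longer products would still sequence and merge well.

I'd return to your previous manual ratio, or start at 1.0x, which is 25 µl of beads for 25 µl of PCR. Go to 1.2x if the small band is still weak, watching for primer dimer. Check the cleanup after indexing too, where 0.9x to 1.0x is a sensible start.

To separate the causes, pool some first-round product that shows the band and divide it. Clean aliquots by hand at 0.6x and 1.0x with the new beads, and run another on the handler at 1.0x. Include a manual 1.0x cleanup with the old bottle if any remains. Elute in equal volumes and run them on a 2% gel beside the uncleaned product.

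If only 0.6x loses the band, the ratio is the whole explanation. If 1.0x works by hand but fails on the handler, it is probably underdelivering the viscous suspension or mixing poorly, so slow the pipetting, check the dispensed volume and resuspend the beads just before the run. If the new beads also fail by hand at 1.0x, particularly where the old ones work, send us the lot number and gel image. A PCR cleanup column will keep you going in the meantime.

The affected libraries will need remaking from uncleaned first-round product or the original DNA, since deeper sequencing won't repair the bias. Include everything processed since the switch, because other short amplicons may have dropped out too. Adding DNA from your two cultured isolates to the positive control will reveal any recurrence.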